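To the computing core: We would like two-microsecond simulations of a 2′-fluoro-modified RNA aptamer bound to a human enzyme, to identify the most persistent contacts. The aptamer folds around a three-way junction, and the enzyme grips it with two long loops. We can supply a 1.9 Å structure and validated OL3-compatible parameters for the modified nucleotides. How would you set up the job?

Modified sugars would normally be our first concern, but your validated parameters cover them.

Your readout, though, is the survival of weak contacts, each of which competes with contacts to solvent. If a model slightly misprices that exchange, a long run gives the structure time to come undone. The gripping loops and the junction could open artificially, and you would dismiss important contacts as fleeting.

For your modified aptamer this is a suspicion drawn from ordinary RNA complexes. There, polarizable O3P water with ff19SB/OL3 can disorder the protein from its loops and ends in a few hundred nanoseconds, probably from such a mismatch. Fixed-charge OPC can hold for 500 ns, yet disturb intricate RNA folds and, on thinner evidence, an interface over microseconds.

We would therefore use two fixed-charge setups, ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E, each with your sugar parameters, matching ions at 0.15 M and at least 10 Å padding. After staged equilibration, we would run four 500 ns replicas of each before extending. We would plot interface and junction contacts over the full duration, inspect mobile loops for unraveling, and report any contact lost in only one setup as unresolved.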